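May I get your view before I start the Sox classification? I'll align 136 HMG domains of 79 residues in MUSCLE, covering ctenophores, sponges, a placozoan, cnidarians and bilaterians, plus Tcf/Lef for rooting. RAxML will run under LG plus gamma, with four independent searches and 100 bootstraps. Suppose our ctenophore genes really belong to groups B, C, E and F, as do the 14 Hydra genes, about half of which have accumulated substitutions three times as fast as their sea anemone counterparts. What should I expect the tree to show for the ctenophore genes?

I start from what this method grew up on. Sox groups were defined mainly from bilaterian HMG domains, and LG was estimated from a broad collection of protein families. The approach relies on sequences that align unambiguously, retain group-specific residues and evolve under broadly similar constraints. Do these qualify? The HMG box keeps its fold and DNA-binding job across animals and has few indels, so I expect a sound alignment and broadly similar constraints.

My first concern is the fast Hydra genes. Gamma handles rate differences among sites, while free branch lengths accommodate differences among lineages, but saturation or shared compositional bias could still draw unrelated long branches together. To spoil the classification, though, convergent changes would have to outweigh the ctenophore genes' own group-specific residues. Here, about seven of 136 sequences are accelerated threefold, and slower Hydra, anemone and bilaterian sequences anchor the groups. Likelihood with that sampling is fairly resistant. I can imagine a few Hydra genes clustering together or slipping towards Tcf/Lef, but I see little reason for them to take the ctenophore genes along.

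My other concern is that 79 residues, many nearly invariant, carry limited information. Each deep branch may rest on a handful of substitutions, which resampling easily loses. That should lower bootstrap values and blur the order of the groups much more than it changes membership in the best tree.

So I expect the ctenophore genes to fall with their true groups, B, C, E and F, often near the base of each or beside other ctenophore sequences. Support will probably be modest, sometimes below 50%, and an especially divergent gene may remain unassigned. I would run it as planned, and rerun without the fast Hydra sequences if a ctenophore gene lands among them.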